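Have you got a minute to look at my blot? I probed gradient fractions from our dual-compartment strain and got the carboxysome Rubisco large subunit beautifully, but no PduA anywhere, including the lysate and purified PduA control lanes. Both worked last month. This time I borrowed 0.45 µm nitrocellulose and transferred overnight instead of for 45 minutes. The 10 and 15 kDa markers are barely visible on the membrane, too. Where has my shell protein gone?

Your PduA has most likely gone straight through the membrane. It is only about 10 kDa, and an overnight transfer onto 0.45 µm nitrocellulose favours exactly that loss, while the Rubisco large subunit, at over 50 kDa, stays put. The faint small markers and blank purified control both point to the blot, so there is no reason yet to doubt your strain or gradient.

Rerun the same fractions on a 15% or Tris-tricine gel, keeping the dye front on the gel, and transfer onto 0.2 µm membrane using last month's 45 minute settings. For a wet tank, around 100 V in cold Towbin buffer with 20% methanol and no SDS is typical. Nitrocellulose is fine, although 0.2 µm PVDF, wetted in methanol first, generally holds small proteins better. Equilibrate the gel for only about five minutes to limit diffusion.

To confirm the cause, put a second membrane behind the first, stain both with Ponceau before blocking, and Coomassie stain the gel afterwards. Include a lane with about 1 µg of purified PduA so that you can see it, well away from your samples. Protein on the second sheet means you should cut the transfer to 25 or 30 minutes, while protein left in the gel means it needs longer. Letting the membrane dry before blocking also helps retention, but remember to rewet PVDF in methanol.

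If the control is visible by Ponceau and still gives no signal, suspect the antibodies. Spot purified PduA onto a scrap of nitrocellulose and probe with fresh primary and the matching secondary, which you can do while the gel runs.

If you are stuck with the borrowed membrane, try 30 minutes with two sheets and probe both. I wouldn't bother reprobing the old blot. On the new one, cut at about 25 kDa and probe the top for Rubisco and the bottom for PduA, so that both profiles come from the same lanes.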